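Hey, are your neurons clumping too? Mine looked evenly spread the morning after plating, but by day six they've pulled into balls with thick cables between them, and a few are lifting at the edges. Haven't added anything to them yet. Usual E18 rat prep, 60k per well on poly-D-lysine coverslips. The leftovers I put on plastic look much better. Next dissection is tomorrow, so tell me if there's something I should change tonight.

That sounds like poor adhesion to the glass, so I'd prepare fresh coverslips tonight. Neurons that settle evenly and then pull into cabled balls are gripping each other better than the substrate, and the happy ones on plastic largely clear your prep and medium. Dirty or water-repellent glass is my first suspect, followed by old or thin poly-D-lysine.

1. Clean the coverslips in 1 M HCl at 50 to 60 °C for about four hours. If time is tight and your lab is set up for it, use concentrated nitric acid for an hour or two in the fume hood. Rinse very thoroughly in ultrapure water before they go near ethanol, then sterilise in 70 percent ethanol and dry.
2. Coat overnight with fresh poly-D-lysine at 0.1 mg/mL in 0.1 M borate buffer, pH 8.5. Use a high molecular weight grade, at least 70 kDa, and make sure the coverslips aren't floating.
3. Tomorrow, rinse three or four times with sterile water, since free polymer is toxic. Leave them in plating medium in the incubator while you dissect.
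4. Give half of them laminin at 5 to 10 µg/mL for two hours at 37 °C before that medium goes on, and don't let it dry.

Stick with 60k if these are 24-well plates. Include a couple of your old coverslips and a coated plastic well for comparison, and by day six you should know whether the new preparation fixed it and whether laminin helps. For a quick check tonight, put a drop of water on an uncoated coverslip. It should spread after cleaning, and beading suggests residue.

If all the glass still fails, try another lot, ideally German glass, or coat with 0.05 to 0.1 percent polyethyleneimine in borate and rinse well. Polymer-bottom imaging dishes are another good fallback.

The current cultures won't spread back out, so fix any usable ones soon, pipetting gently down the wall because the network can peel off whole.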